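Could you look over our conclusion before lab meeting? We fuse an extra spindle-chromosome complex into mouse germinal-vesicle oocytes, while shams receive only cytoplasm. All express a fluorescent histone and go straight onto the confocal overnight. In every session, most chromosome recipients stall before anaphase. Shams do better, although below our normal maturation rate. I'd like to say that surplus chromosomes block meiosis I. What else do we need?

You need to know whether the recipients stall when nobody films them. Transfer could lower their tolerance of imaging, which identically filmed shams cannot reveal. Your underperforming shams make this more pressing. Light damage to the extra labeled chromatin is conceivable, but untested.

1. Divide recipients and shams from each batch between confocal and incubator, keeping reporter injection, fusion, medium and timing alike.
2. Count polar bodies in all four groups at the same hour. Make chromosome spreads too, since extrusion can happen without segregation.
3. Take sham minus recipient success in each location, then subtract the incubator gap from the confocal gap. This interaction has a standard error of about √Σ[p(1−p)/n], where p and n are each group's dividing proportion and size. Compare batches.
4. Credit the transfer with whatever gap survives in the incubator. If that gap's confidence interval excludes a meaningful deficit, report an imaging-dependent failure. Then use unlit oocytes on the stage to distinguish light from chamber problems, fix the cause and confirm recovery.

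For lab meeting, say that fewer recipients entered anaphase under live imaging, possibly because they are more sensitive to it.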